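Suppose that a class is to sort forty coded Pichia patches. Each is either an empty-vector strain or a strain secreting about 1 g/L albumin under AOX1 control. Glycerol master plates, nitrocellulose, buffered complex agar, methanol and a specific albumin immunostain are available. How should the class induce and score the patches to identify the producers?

An inducible system read by a sensitive detector invites caution, because activity remaining in the resting state can give a full signal. Indeed, a strong secretor can stain as deeply without methanol as with 1%, probably because slight expression accumulates and saturates the stain.

That misleads only when a conclusion depends on the uninduced producer being blank. Here the alternative to a producer is a strain with no albumin gene. Albumin made with or without methanol's help identifies the same patches.

The ordinary procedure therefore serves. Replicate onto nitrocellulose over agar containing 0.5% methanol, incubate overnight, wash off the cells and immunostain, developing all membranes equally. Score dark patches as producers and pale ones as empty vector.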